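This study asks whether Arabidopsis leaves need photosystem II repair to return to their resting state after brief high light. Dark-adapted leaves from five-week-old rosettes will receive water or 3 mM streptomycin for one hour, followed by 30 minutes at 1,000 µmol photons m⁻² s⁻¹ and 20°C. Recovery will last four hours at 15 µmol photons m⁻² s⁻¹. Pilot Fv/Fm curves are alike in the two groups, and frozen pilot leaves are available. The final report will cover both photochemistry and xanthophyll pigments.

We will quantify pigments in both groups regardless of whether Fv/Fm differs. Streptomycin can delay epoxidation without extra photoinhibition, so neither the pilot curves nor the nuclear origin of zeaxanthin epoxidase justifies assuming normal pigment recovery.

Leaves will be taken before exposure and after 0, 30, 60, 120 and 240 minutes of recovery. Each will be darkened for five minutes, measured for Fv/Fm and frozen for HPLC.

The primary outcome is DEPS = 100 × (Z + 0.5A)/(V + A + Z), calculated from zeaxanthin, antheraxanthin and violaxanthin. Variance among the frozen pilot leaves will set the replication needed to resolve ten percentage points. We will interpret comparable peaks with a slower subsequent decline as reduced epoxidation.

The expected effect is modest and thinly documented. A null result will count only if streptomycin prevents Fv/Fm recovery in severely stressed leaves, confirming uptake.

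A positive result will prompt a thylakoid assay for direct inhibition and total-extract immunoblots for epoxidase and D1 loss. Coupling to repair will be presented as a hypothesis.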